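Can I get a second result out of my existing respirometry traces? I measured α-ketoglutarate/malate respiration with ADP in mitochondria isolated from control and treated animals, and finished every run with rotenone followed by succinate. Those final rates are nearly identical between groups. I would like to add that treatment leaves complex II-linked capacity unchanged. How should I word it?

Call it "succinate-supported respiration with α-ketoglutarate, malate and rotenone present", and acknowledge that inhibition may conceal a treatment effect. Rotenone doesn't cancel your starting substrates. α-Ketoglutarate probably raises oxaloacetate, restraining complex II in both groups, while glutamate lowers it.

To claim unchanged capacity, redo the runs with 10 mM glutamate replacing α-ketoglutarate, plus 2 mM malate. Multiplying up your old values won't work, since groups can be inhibited unequally. Support for this comes only from mouse brain, so try both mixtures on each preparation. Your groups may still turn out alike.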